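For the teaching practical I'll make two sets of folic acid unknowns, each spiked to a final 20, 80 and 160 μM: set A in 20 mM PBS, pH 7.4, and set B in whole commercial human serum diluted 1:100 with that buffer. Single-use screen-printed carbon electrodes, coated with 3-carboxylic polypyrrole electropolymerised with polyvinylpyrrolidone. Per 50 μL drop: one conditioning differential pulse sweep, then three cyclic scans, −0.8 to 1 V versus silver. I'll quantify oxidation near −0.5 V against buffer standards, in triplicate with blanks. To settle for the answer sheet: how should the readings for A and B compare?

The signal near −0.5 V comes from folic acid's pterin ring, which is reduced at the negative end of the scan and then reoxidised. Serum urate and ascorbate oxidise at much more positive potentials and are diluted to a few micromolar or less. Endogenous folate falls below a nanomolar, so unspiked diluted serum should show no folate peak. Dissolved oxygen contributes a similar background to both sets.

Protein could hide signal by fouling the electrode. Roughly 0.7 mg/mL remains, enough to adsorb on bare carbon. However, this hydrophilic, negatively charged coating discourages albumin adsorption, and each electrode meets one drop for only minutes, so nothing accumulates between samples. A substantial error would require a layer that blocks a small molecule's access, and slight attenuation is more likely.

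Albumin could also bind folic acid, but it is present at only about 6 μM and binds weakly, leaving nearly all of even the 20 μM spike free.

The answer sheet should say that A and B agree within experimental scatter, both reading about 20, 80 and 160 μM against buffer standards, with B at most slightly lower. No hundredfold correction applies, because these are final concentrations in the measured solutions.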